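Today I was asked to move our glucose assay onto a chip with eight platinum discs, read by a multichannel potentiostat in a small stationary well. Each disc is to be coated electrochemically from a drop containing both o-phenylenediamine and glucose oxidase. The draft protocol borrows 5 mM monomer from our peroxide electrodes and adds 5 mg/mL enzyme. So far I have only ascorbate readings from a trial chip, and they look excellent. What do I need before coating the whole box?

That 5 mM was chosen to make a barrier, and now the film must also capture enzyme. Those jobs can have very different requirements. A dilute bath can seal beautifully while giving a glucose signal tens of times weaker, so my ascorbate readings tell me nothing about loading. Nor can I take comfort in the high enzyme-to-monomer ratio, which does not predict it.

My biggest change will be to start at 300 mM monomer, near saturation. I will use 1 mg/mL enzyme, since five times as much is unlikely to improve sensitivity there. Results from different laboratories conflict, and discs may behave differently from wires, so I will check the direction myself with 300, 100, 30 and 5 mM at the same enzyme concentration.

I will record bare ascorbate currents first, then coat several discs per recipe for 15 minutes at the equivalent of +0.7 V versus saturated calomel. I will also try distilled water in place of buffer. It may lower interference, though I must allow minutes for sealing.

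Each disc then gets a glucose calibration toward saturation, with current density fitted to J = Jmax/(1 + KM/[glucose]). I will take Jmax/KM as sensitivity, reading low Jmax as probable enzyme shortage and high KM as hindered access. Dividing the glucose slope by that disc's hydrogen peroxide slope will separate weak enzyme activity from poor detection. Roughly 2% is my guide, although it is a figure for wires.

For the barrier, I want coated current to be 0.1–0.3% of bare current at 1 mM ascorbate. I will test lower levels as well, because nonlinearity can reorder the recipes.

I will coat the box with whichever recipe gives the least ascorbate current per unit of glucose current at our sample concentrations. Shelf life will need its own test.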